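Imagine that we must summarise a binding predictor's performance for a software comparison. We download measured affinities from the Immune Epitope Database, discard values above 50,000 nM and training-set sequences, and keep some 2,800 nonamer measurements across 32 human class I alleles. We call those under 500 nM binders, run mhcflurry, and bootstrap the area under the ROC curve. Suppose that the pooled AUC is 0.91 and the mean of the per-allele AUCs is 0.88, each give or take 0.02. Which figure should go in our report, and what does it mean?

We have applied one 500 nM cutoff to 32 alleles, although alleles differ in the affinities at which they present peptides. That would matter if we were labelling natural ligands. Here, however, we are asking whether the software predicts measured affinity, and a peptide measured below 500 nM is correctly labelled for that purpose. Every tool faces the same labels, and AUC depends only on how the predictions rank them, so we can keep the conventional cutoff.

The two figures differ in which peptides they compare. Pooling includes pairs from different alleles, giving credit for knowing which alleles have more binders in the dataset, and it favours heavily sampled alleles. Users usually want to rank peptides for a given allele, so we report the mean per-allele AUC of 0.88 ± 0.02, with the pooled 0.91 as a labelled secondary figure. It means that, averaging equally over these alleles, mhcflurry ranks a randomly chosen nonamer measured below 500 nM ahead of one measured between 500 and 50,000 nM about 88 per cent of the time.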